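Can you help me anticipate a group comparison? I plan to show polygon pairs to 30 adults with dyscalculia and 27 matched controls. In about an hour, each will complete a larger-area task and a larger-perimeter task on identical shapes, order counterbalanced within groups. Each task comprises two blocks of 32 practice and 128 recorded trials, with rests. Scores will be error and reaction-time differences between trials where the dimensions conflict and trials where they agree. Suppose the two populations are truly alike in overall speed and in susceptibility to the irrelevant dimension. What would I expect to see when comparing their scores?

A participant begins fresh, learns to attend to one dimension, and works through 320 trials including practice. After a rest, the same shapes return, but the dimension that has just been useful must now be ignored. For the first few minutes the old habit probably intrudes, increasing interference, while familiarity with the shapes and keys speeds responses. The 32 practice trials before each block absorb much of that adjustment, although some may persist into the recorded trials.

Such carryover could change second-task scores, but it would separate the groups only if they experienced different orders or responded very differently to the switch. Order is counterbalanced within each group, and the unavoidable 14 to 13 split among controls shifts the mean by only about 2% of the difference between orders. With equal speed and susceptibility stipulated, there is little reason to expect a substantial difference in carryover.

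Towards the end of the hour, the participant may also be tiring. However, 640 trials in that time allow over five seconds per trial including rests, which is an ordinary workload. Conflicting and agreeing trials are both affected by general slowing, so subtraction largely removes it. The participant is still making the intended comparison when measured, and any remaining fatigue should affect both groups similarly.

The expected result is therefore similar interference scores in the two groups, for both errors and reaction times. Both should be slower and less accurate on conflicting trials, probably more so when judging perimeter because area is usually more salient. The group difference should scatter around zero, with a standard error of roughly 0.27 between-person standard deviations, and no systematic group-by-task interaction is expected. Any single test would still reach significance at the 5% level about one time in twenty.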